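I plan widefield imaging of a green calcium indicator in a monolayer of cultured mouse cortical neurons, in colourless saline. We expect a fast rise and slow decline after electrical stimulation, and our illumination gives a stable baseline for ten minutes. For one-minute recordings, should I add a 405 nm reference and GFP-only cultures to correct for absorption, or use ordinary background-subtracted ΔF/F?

Best answer. Bleaching is the usual worry, but your baseline stays stable far longer than a recording lasts. The plan does resemble cases where changing colour in a sample distorts an optical trace. Bacteria can lighten wood-derived medium, for example, hiding their own growth from an absorbance reading.

That requires a variable pigment in the light path. In running mice imaged through cleared skull, blood supplies one, and probably explains why calcium-insensitive GFP can rise and then fall. Those experiments need matched GFP animals even with 405 nm correction.

Your dish has no blood, and its saline is colourless, so take the second route. Subtract background, average the prestimulus frames for F0, and calculate (F − F0)/F0 for each cell.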